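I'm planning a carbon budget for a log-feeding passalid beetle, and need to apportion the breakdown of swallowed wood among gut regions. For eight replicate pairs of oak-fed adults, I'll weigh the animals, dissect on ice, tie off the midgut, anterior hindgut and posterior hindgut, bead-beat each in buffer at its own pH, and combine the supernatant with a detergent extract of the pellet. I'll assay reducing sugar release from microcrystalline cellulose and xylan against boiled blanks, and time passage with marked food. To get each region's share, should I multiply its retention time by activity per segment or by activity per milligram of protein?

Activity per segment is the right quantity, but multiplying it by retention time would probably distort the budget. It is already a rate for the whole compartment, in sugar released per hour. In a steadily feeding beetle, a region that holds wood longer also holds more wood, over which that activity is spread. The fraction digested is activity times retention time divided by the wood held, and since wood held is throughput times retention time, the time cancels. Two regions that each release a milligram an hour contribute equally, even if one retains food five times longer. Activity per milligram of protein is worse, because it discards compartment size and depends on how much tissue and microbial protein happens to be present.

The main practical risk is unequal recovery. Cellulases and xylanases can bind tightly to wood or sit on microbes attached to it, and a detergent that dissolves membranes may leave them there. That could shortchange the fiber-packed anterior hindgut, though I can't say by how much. The opposite error needs asking about too: does the extract contain enzyme that never meets the wood? A tied segment includes its wall, and midgut food lies inside the peritrophic membrane, away from the epithelium. Bead-beating erases that separation.

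Anatomy raises the possibility, but its size cannot be worked out and has had to be measured experimentally. Most midgut activity can sit in the wall while hindgut activity is mainly luminal, enough to reverse their ranking. The evidence is thin and species differ, so measure the split in yours.

Slit each segment in cold buffer, opening the peritrophic membrane, and rinse out all fluid and particles without scraping. Only then bead-beat and assay contents and wall separately. Keep your detergent extraction, and assay the leftover wood pellet so that bound enzyme counts with the contents. For each substrate, divide each region's luminal total by the sum of all three, without multiplying by retention time. Report these as shares of hydrolytic capacity, with wall activity listed separately.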